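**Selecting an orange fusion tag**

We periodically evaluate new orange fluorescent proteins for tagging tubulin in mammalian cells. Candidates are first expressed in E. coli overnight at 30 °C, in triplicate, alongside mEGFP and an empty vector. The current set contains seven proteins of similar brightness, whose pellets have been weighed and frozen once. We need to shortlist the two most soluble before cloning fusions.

A quick sonicate-and-spin test could put an aggregator on the shortlist. Aggregated protein can remain bright, and sonication can drive it into the supernatant.

1. Gently suspend cells in B-PER at 4 mL per gram and rock for 15 minutes at room temperature. **Never sonicate these samples**, because mild detergent alone is likelier to leave aggregates pelletable.
2. Keep some whole lysate for checking recovery, and centrifuge the remainder above 20,000 × g for 10 minutes.
3. Bring the pellet to the supernatant's volume with B-PER, so readings compare directly.
4. Take linear, background-corrected readings and rank by supernatant/(supernatant + pellet). Their sum should approximate the whole lysate. Differences within replicate scatter are ties.
5. If mEGFP extracts poorly, freeze-thaw everything again, because intact cells brighten pellets. Run SDS-PAGE to catch nonfluorescent protein.
6. Compare both lysis methods on a few divided cultures, as the evidence is anecdotal and varies among labs. Suspect candidates that need sonication when mEGFP does not.
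7. Confirm the shortlist by size-exclusion chromatography, the organized smooth endoplasmic reticulum assay and trial fusions, since extraction cannot prove a tag monomeric.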